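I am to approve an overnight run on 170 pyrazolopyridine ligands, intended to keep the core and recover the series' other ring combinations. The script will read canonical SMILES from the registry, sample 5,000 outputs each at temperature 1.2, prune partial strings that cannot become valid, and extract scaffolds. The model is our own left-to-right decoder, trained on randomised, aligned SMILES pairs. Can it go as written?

Broken SMILES at that temperature are the obvious concern, but the pruning takes care of them.

What I can't find is anything connecting the layout of the input to the piece we want preserved. A network accustomed to source and target starting the same way will probably echo whatever I put at the front and save its edits for afterwards. The registry will often put a substituent there. So I could spend the night varying the pyrazolopyridine itself, and blame the model for poor recall in the morning.

I'll hold the job until the inputs start with the core. I need to shuffle with RenumberAtoms, write with canonical=False, and keep one string per ligand after checking the core match against _smilesAtomOutputOrder. The decoder is ours, so I can also preload the core tokens, provided that every position we want varied stays open. If retention and recall both improve on a handful of ligands, I'll release the core-first version.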